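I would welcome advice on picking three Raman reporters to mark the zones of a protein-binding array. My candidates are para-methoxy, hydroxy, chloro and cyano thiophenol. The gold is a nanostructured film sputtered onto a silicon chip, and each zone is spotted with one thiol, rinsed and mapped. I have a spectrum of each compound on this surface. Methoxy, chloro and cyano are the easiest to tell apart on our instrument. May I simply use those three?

Yes, choose them by their spectra. Substituent electronics become a concern when thiophenols are added to suspended, citrate-stabilized gold. There the thiol displaces the citrate whose charge keeps particles apart, and donors such as methoxy or hydroxy can make the batch aggregate. In that setting you would shortlist strongly positive Hammett σp values before considering bands.

Your gold is a film fixed to silicon. It has no free particles to collide and no dispersion to maintain, so the negative σp of methoxy is no reason to reject it.

Go ahead with methoxy, chloro and cyano. Record each reference spectrum at the laser wavelength, power and buffer conditions you will use for the array. Pick a distinguishing band for each compound, or fit the whole reference spectra where their shared ring bands overlap. Map several points per zone to check that the coating is even, and scan a bare region for background and stray thiol. Finally, confirm that the three zones remain identifiable after your normal incubations and rinses.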